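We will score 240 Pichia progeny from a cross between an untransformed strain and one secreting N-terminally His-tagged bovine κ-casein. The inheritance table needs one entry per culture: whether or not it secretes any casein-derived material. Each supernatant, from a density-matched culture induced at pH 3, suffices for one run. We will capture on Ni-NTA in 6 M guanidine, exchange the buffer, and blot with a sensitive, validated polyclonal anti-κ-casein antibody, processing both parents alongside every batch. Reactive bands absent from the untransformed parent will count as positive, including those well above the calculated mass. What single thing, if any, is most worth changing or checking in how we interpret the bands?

The table only asks whether casein-derived material is secreted, so I need a band to establish origin, whatever its size. Reading identity from calculated mass works for intact, unmodified monomers, and κ-casein need not be one. It migrates anomalously, forms disulfide-linked and other aggregates, and can be O-mannosylated by yeast. Those high bands are still casein, and excluding them would create false negatives.

Could they be host proteins? Some bind nickel, but they would also have to react with a validated antibody and be absent from the untransformed parent run alongside. A cross-reactive protein peculiar to the other parent or the progeny is conceivable, but nothing here points to one.

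Proteolysis deserves more thought, because acid proteases can work at pH 3 and κ-casein has a very susceptible bond at its chymosin site. Cleavage there leaves the N-terminal tag on a para-κ-casein fragment of roughly 12 kDa. That should be captured, a polyclonal should recognize it, and our rule already counts it. A false negative would require essentially all the detectable material to lose its tag or epitopes, and any general tendency to do so would show in the secreting parent.

Nickel capture also needs an exposed, unprotonated tag. Guanidine takes care of exposure, and the usual loading near pH 8 takes care of protonation. Failed neutralization or losses during buffer exchange would again show in the positive parent in that batch. Density matching and a sensitive antibody limit the chance of missing weak secretors. Leakage from lysed cells could contribute a little signal, but only in progeny expressing a construct already known to yield secreted product.

I see little risk of misclassification from this reading, and nothing that justifies spending single-use samples on another check. We should score as planned, high bands included.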